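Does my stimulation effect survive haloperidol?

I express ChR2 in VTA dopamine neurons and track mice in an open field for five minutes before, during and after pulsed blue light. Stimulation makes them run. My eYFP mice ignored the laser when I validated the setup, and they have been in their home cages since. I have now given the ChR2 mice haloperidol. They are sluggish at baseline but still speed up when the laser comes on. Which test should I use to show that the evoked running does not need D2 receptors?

Best answer: No test on the ChR2 mice alone can show that. You need to know whether they speed up more than eYFP mice given the same haloperidol and the same light.

Your validation tells you how undrugged mice respond to the laser. A drug that lowers activity can change that response, so that even mice without opsin move during illumination. A fully blocked effect would then look drug-resistant. Your laser-off periods cannot expose this, because the artefact only appears with the light on.

1. Test both groups under vehicle and haloperidol. Each mouse can receive both injections in counterbalanced order with a washout. Match the off, on, off sequence, light power and previous laser exposure, remembering that your ChR2 mice have had extra sessions.

2. For every session, calculate Δ = light-on minus baseline distance per minute. Avoid percentages, which a sluggish baseline inflates.

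3. Look at the eYFP mice first, comparing Δ under haloperidol and vehicle. Pooling those sessions can hide a response that occurs only under the drug.

4. For each treatment, calculate S = mean Δ(ChR2) − mean Δ(eYFP), with a confidence interval.

5. Test attenuation with S(haloperidol) − S(vehicle), which is the group × drug × phase interaction. Use pilot variability to size the groups for this contrast.

Say that some of the effect survives only if S(haloperidol) is reliably positive. If both groups rise and the interval is wide, D2 dependence is unresolved. With your present data, report that locomotion rose but that a nonspecific response to light cannot be excluded.

Also shield the fibre connections, and consider drugged sessions with the laser off to check for drift. The evidence for this artefact is narrow, and neither arousal by flashes as its cause nor shielding as its cure has been tested. Your drugged eYFP mice will show how much it matters in your rig.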